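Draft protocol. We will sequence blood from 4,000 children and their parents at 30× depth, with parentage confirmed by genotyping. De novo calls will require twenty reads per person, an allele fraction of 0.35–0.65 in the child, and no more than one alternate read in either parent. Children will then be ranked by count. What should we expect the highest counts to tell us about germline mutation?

Comments. Misassigned parentage is the obvious threat, but your genotyping covers it.

I would look instead at how "new" is defined: something is missing from a sample that stands in for the true source. If that sample has lost material which the source passed on, everything in the lost portion looks new. Checking the recipient more carefully cannot help, because the recipient really has it.

Here, blood stands in for the parents' germ cells. If a clone carrying a deletion dominates a parent's blood, variants on that haplotype nearly vanish from the reads. A child who inherited it can receive hundreds of false de novo calls on top of the usual 60–70. They sit near an allele fraction of 0.5, and parental depth can still pass, so you could credit an ordinary parent with a hypermutating germline.

Expect some of your most extreme counts to reflect a deletion in parental blood. Before interpreting any of them:

1. Plot the child's calls by position. The artifact concentrates in one region, whereas genuine hypermutation spans the genome.
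2. Within a cluster, compare each parent's ratio of heterozygous to homozygous genotypes with other samples. Look for lost heterozygosity and stray alternate reads in the same parent, including at rejected calls.
3. If unsure, test another tissue from that parent, where the variants should be heterozygous.
4. Mask the affected region and recount. If the remainder fits the parents' ages, report no evidence of an elevated germline rate.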